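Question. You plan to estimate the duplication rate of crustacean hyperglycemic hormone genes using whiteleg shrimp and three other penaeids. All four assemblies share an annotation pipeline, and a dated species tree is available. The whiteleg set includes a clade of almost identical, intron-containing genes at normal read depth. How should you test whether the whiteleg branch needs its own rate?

Model answer. The test treats every similar locus as the product of a gene duplication. Yet a gene residing in a larger repeated element gains a locus whenever the element does, so its count may measure the element's spread.

Whiteleg shrimp can harbour roughly a dozen copies of an endogenous nimavirus bearing one of these genes. Introns don't exclude that origin, and depth is normal because the copies exist. Raw counts could therefore support a false acceleration.

Before fitting anything, establish whether the clade is one virus-borne gene counted repeatedly. Compare its flanks, reconstruct any shared unit to its termini, and look for viral genes. Estimate unit copies as nonoverlapping matched length divided by unit length, compare this with clade size, and confirm each member's position. Screen all four species, since their viral loads may differ greatly. Then compare one-rate and two-rate models with the virus-borne copies excluded.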